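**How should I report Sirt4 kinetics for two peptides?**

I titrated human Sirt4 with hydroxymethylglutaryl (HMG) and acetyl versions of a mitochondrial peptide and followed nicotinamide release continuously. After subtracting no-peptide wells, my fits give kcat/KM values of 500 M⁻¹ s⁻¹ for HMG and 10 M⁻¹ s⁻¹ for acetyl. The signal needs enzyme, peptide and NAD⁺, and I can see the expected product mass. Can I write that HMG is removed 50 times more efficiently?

**Best answer**

Your true preference is probably nearer 20-fold. Sirt4 releases nicotinamide before removing the acyl group, and HMG peptide provokes a good deal of NAD⁺ hydrolysis that never ends in deacylation. Expect about four product molecules per ten nicotinamides with HMG, and about ten per ten with acetyl. Even a preferred substrate can be poorly coupled.

Your controls cannot reveal this. The extra hydrolysis also needs enzyme, peptide and NAD⁺, so it is missing from your blank wells. Seeing the product mass shows only that some deacylation occurred.

Calibrate each peptide as follows.

1. Set up a reaction in which you can measure nicotinamide and peptide conversion under identical conditions over the same interval.
2. Quench aliquots at the start and end with an equal volume of 0.5% trifluoroacetic acid.
3. Quantify the acylated and deacylated forms against standards by LC-MS or reverse-phase HPLC, allowing for the twofold dilution. Substrate lost should equal product gained.
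4. Calculate the coupling fraction, f = deacylated peptide formed / blank-corrected nicotinamide released.
5. Confirm that acetyl gives f near 1. If it is also low, look at your standards and peptide recovery first.
6. Repeat at several times and peptide concentrations to see whether f is stable.
7. If it is, multiply each peptide's kcat and kcat/KM by its own f. Otherwise, fit rates of directly measured product.

Until then, f ≈ 0.4 gives 0.4 × 500 = 200 M⁻¹ s⁻¹ for HMG, against an unchanged 10 M⁻¹ s⁻¹ for acetyl. Call that provisional, because the evidence for 0.4 is thin and your sequence or conditions may give another value. Do not carry it over to other sirtuins, other acyl groups or whole proteins without testing. If you compare your constants with published ones, check whether those were corrected too.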